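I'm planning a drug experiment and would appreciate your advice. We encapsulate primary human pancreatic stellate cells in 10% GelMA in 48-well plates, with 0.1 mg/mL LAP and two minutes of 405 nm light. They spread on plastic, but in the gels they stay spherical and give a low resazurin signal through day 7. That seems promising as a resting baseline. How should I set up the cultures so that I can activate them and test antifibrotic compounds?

Calling this a resting baseline could mean testing drugs on dying cells. Round shape and weak metabolism also fit injury from LAP plus light, which can kill stellate cells even at your mild settings. Do a live/dead stain now. The key change is to load the cells with N-acetylcysteine (NAC) before embedding.

1. Make 1 M NAC, or 163 mg/mL, in water, bringing it to pH 7 with sodium hydroxide.
2. Immediately before harvest, treat the cells with 5 mM NAC in medium for two hours at 37 °C. Higher concentrations can protect less well. Leave a control flask untreated.
3. Wash with PBS three times, detach, and pellet. Keep NAC out of the gel mixture, where it can impede crosslinking.
4. Suspend one million cells/mL in complete medium containing 10% GelMA and 0.1 mg/mL LAP. That is 0.01% w/v LAP, a tenth of the common recipe.
5. Cure at once. Dose is irradiance times time, so start at 5.5 mW/cm² for 120 seconds, or 660 mJ/cm². Settle on the lowest LAP and dose that deliver your stiffness, and feed with ordinary medium.
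6. At 24 hours, compare ACTA2, CTGF, IL6 and LIF expression against monolayers to look for unintended activation. A match does not establish quiescence.
7. On day 7, look for interconnected, star-shaped cells and repeat the stain. Quantify survival by digesting gels in 3 mg/mL collagenase for 30 minutes and running annexin V/propidium iodide cytometry.
8. If death remains heavy, expose cells without gel to nothing, light, LAP, or both, to distinguish photochemical injury from matrix effects.

Expect improvement, but allow for losing perhaps a quarter of the cells or more. Radicals are the probable cause, though unconfirmed, and the evidence extends only to a week in 10% gels of about 10–20 kPa. Recheck survival if your assay runs longer, and add activators only once you know the baseline is alive.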